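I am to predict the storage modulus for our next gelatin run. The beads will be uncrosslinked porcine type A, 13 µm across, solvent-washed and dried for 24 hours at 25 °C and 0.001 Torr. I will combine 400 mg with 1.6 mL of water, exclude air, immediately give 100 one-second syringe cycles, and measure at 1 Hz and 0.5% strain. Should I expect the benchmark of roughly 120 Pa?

That benchmark is a snapshot of something still developing, since twice as many cycles give about 5 kPa. Any reading taken partway through a process depends on how promptly the process starts. With a powder, that can depend on its drying history, even when composition and particle size match perfectly.

The 120 Pa figure belongs to air-dried beads. Mine will have been under high vacuum, which sounds gentle but makes them wet several times more slowly. Shear bonds them only once their surfaces are hydrated, so I would probably spend a good part of my 100 seconds pushing beads that cannot stick. I should predict a lower modulus, though I cannot say exactly how much lower, and I must not read it as poor gelatin.

To aim for the benchmark, I will ask for the beads to be spread thinly and air-dried for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. I will check for stable mass and see that a 20 µL droplet vanishes in about a second. Any powder that does go under vacuum will get an hour in water before my first stroke.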